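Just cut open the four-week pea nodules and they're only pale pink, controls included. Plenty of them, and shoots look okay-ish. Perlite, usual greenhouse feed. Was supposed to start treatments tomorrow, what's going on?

The greenhouse feed is the likeliest culprit. Most supply 100 to 200 ppm nitrogen, roughly 7 to 14 mM, which is enough to suppress leghemoglobin and fixation while keeping shoots reasonably green. I'd postpone tomorrow's treatments, because already suppressed controls could hide any effect.

These are the causes I'd check today, in order.

1. The feed contains too much nitrogen. Read the label and dilution, counting ammonium and urea, and put a nitrate strip in the drainage. More than about 2 mM is suspect. Flush with three pot volumes of water, then use nitrogen-free B&D or Fåhraeus solution. Take the pots off any shared feed line and label them so nobody feeds them by mistake.

2. The nodules are young or short of sugar. Four weeks from sowing can be early in a cool, dim greenhouse. If the large crown nodules are pinker than the rest, allow another week with 16 hours of good light. Cut lengthwise, since pea nodules normally have a white tip with the pink zone behind it.

3. The rhizobia fix poorly. Many small, pale nodules scattered over the roots, with yellowing lower leaves, point this way, especially if you didn't inoculate. Resow with a proven Rhizobium leguminosarum bv. viciae strain such as 3841, because reinoculating won't rescue existing nodules.

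4. The roots are stressed. Look for standing water, dried-out perlite or pot temperatures above about 28°C, and correct the watering or shade the pots. Extensive green or brown tissue inside nodules means senescence, and that tissue won't recover.

After changing the feed, cut crown nodules from two or three spare plants at seven and ten days, comparing them with photographs taken today. Pea nodules keep growing from the tip, so they can build new fixing tissue. Start treatments once they're clearly pink to red and new leaves stay green.

Sow an inoculated backup batch on nitrogen-free feed now, and use it if these haven't improved within two weeks. If your treatment is nitrate itself, use the fresh batch regardless.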